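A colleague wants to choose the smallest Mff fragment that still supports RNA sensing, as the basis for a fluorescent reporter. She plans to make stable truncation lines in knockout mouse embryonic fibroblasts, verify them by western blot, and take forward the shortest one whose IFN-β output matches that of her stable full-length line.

Test the full-length benchmark for rescue first. In these cells, stable wild-type Mff can be well expressed but disabled for antiviral signaling by heavy S146 phosphorylation, so an inactive fragment could match it. Measure IFN-β mRNA induction 8 h after transfecting 1 µg/mL low-molecular-weight poly(I:C), alongside empty-vector knockouts and wild-type cells. If the benchmark stays near the knockout, blot for phosphorylated and total Mff, and retest the series transiently, since transient wild-type Mff rescues. She should pick her fragment only against a benchmark that clearly restores induction.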